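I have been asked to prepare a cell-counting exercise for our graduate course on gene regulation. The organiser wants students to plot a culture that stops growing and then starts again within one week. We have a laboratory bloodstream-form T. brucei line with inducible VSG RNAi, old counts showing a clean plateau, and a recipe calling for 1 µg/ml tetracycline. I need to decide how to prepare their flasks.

A rushed version could teach the class that these cells never restart, when leftover inducer was simply keeping RNAi on. That recipe supplies hundreds of times what the arrest should need. I don't know that washing would fail, but I can reduce the risk.

My instinct is to use less tetracycline, since it decays faster and binds the repressor more weakly. Yet it takes around 2 ng/ml and is said to be more erratic, on thin evidence. Doxycycline at around 300 pg/ml should stop growth and still wash out adequately, so I'll use that.

Our clone may differ. I'll rehearse with tetracycline-free serum and 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml, taking the smallest dose that always matches the old recipe.

Then I'll pulse 3×10^5 cells/ml for 12 hours, wash the pellet in 20 ml of medium, and resuspend with selection drugs alone. Students need at least three days of counts, as the first may be flat. I'll check for escape by reinducing, and use dilution plates to see how many cells actually recover.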